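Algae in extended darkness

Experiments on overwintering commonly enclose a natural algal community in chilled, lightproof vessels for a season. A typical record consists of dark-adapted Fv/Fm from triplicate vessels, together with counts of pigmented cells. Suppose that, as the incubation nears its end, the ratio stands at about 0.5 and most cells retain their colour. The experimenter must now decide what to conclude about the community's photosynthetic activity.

A quick verdict of "still active" could credit photosynthesis to cells with no measurable electron transport. Fv/Fm describes only the photosystem II that continues to fluoresce, and it can hold steady in darkness while transport declines within weeks. Neither retained pigment nor close replication excludes this. How widely it occurs among algae is uncertain, so test each community with a rapid light curve.

1. Dark-adapt all subsamples equally, for five minutes or longer.
2. Illuminate them at nine ascending irradiances for 20 seconds each, using a range sufficient to saturate freshly collected cells.
3. At each irradiance E, measure fluorescence just before a saturating pulse (F) and at its peak (Fm′).
4. Plot relative electron transport, 0.5 × E × (Fm′ − F)/Fm′, against E.

A measurable curve justifies the word "active". An absent response means that transport is undetectable, provided that active algae and a filtered blank read as expected, but it does not prove death. Where no curve was obtained, conclude only that the community still shows variable fluorescence.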